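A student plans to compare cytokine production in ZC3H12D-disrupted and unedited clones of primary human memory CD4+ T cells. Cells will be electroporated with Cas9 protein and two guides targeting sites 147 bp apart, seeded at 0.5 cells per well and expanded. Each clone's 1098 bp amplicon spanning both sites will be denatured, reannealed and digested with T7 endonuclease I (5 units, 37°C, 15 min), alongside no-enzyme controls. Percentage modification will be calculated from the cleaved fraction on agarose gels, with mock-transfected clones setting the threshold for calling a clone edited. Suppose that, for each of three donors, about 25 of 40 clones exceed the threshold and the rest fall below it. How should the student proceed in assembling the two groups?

I first ask what T7 endonuclease I detects. It cuts mismatched duplexes, so in a clone it reports whether the two alleles differ. An unedited clone gives no cleavage, but neither does one with the same edit on both alleles. Is that rare enough to ignore? With two guides, precise joining of the cuts is a common repair outcome, and 25 positives in 40 suggests efficient editing. Several of the 15 negatives could therefore carry two identical deletions. They would show a band near 951 bp in the no-enzyme lane, yet score as unedited. Identical small indels, or a large deletion removing a primer site, could hide even there.

I also doubt that every positive is disrupted. One intact allele plus one edited allele cleaves well, and a 147 bp coding deletion is in frame, so it might preserve function.

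I would not assemble the groups from the threshold, because that probably puts fully edited clones among the controls and dilutes any cytokine difference. The student should inspect the undigested bands, then sequence every candidate. Clones with two disabling alleles, ideally with confirmed protein loss, should be compared with donor-matched, sequence-verified wild-type clones, including mock-transfected ones. Heterozygous and uncertain in-frame clones should be kept separate.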